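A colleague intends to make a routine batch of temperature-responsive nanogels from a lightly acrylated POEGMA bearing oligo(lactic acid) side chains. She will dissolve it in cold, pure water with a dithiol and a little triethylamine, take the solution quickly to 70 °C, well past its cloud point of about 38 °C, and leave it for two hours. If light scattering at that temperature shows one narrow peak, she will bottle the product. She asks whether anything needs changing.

The main change is how the reagents reach the hot water. Her procedure gives small, uniform particles, so she can expect her narrow peak. Those particles dissolve on returning to 25 °C, despite the two-hour hold, and the bottle would contain a polymer solution. When the same ingredients are dripped in from tetrahydrofuran (THF), they form clustered particles that stay intact on cooling.

She should prepare the batch as follows.

1. Combine 0.5 mg of polymer, 97 µL of a 0.97 g/L THF stock of 2,2′-(ethylenedioxy)diethanethiol and a catalytic amount of triethylamine in 1 mL of THF. These are working amounts to start from, and they do not define an optimal thiol-to-acrylate ratio.
2. Bring 3 mL of pure water to 70 °C beforehand. It should contain no salt, since sodium chloride, potassium chloride or sodium bicarbonate at 0.15 M enlarges the particles by roughly one and a half to four times.
3. Add the THF solution dropwise while stirring vigorously, using a vented vessel in a fume hood.
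4. Keep the mixture at 70 °C for two hours, and let the THF evaporate over the first hour.

Her acceptance test also needs replacing. Either preparation reads about 150 nm while hot, so that reading cannot distinguish a nanogel from a temporary aggregate. She should make a parallel batch without dithiol and measure the size and scattering intensity of both in pure water at 70 °C, then at 25 °C, then after reheating. The nanogels expand to almost three times their hot diameter and contract again.

Thiol-acrylate bonds probably hold them together. The reason the two preparations behave differently is unsettled, but her choice does not depend on it. She should use the THF addition and bottle only a batch that swells and contracts while its control dissolves.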